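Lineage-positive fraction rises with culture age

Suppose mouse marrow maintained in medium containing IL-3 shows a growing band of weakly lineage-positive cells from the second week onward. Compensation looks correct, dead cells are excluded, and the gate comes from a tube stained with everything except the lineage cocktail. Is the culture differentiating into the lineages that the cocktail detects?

It may not be. Accumulating mast cells can bind antibodies nonspecifically, and a fluorescence-minus-one (FMO) control misses this because it omits those antibodies. Restain with an additional, identically treated tube in which controls matched for isotype, fluorochrome and concentration replace the cocktail, leaving the remaining panel intact. Compare it with the FMO, and keep the existing gate if they agree. Wherever the isotype stains higher, reset the gate above its dim population, verify that fresh marrow positives still pass, and do not report the excluded band as differentiation.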